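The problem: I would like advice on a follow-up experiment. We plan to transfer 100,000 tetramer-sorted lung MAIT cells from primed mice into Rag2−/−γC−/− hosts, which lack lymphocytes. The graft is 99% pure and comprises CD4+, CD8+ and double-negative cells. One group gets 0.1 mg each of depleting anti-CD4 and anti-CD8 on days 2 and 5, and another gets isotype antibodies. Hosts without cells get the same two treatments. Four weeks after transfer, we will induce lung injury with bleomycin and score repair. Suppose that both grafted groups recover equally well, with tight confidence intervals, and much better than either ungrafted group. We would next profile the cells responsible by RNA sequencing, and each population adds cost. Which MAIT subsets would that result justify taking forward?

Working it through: The tempting reading is that the antibodies remove the CD4+ and CD8+ cells, repair survives, and so we sequence only the double negatives. Let's see how much of that holds.

Could the antibodies improve repair themselves and hide a loss? The ungrafted hosts largely cover that, and tight intervals argue against a missed difference. Could contaminants be responsible? One percent is up to a thousand conventional T cells, which could expand considerably. But the antibodies should at least set them back, and repair is unchanged, so MAIT cells remain the likeliest explanation.

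What is actually in the lung when we give bleomycin, though? The last dose is on day 5, leaving 23 days for expansion in a host with no competing lymphocytes. Antibody may linger, but two modest doses need not clear tissue cells. From what I know of MAIT biology, CD8 expression is often low, which could help cells escape, and coreceptor expression is not a reliably fixed identity. Survivors could regrow, or double negatives could give rise to CD8+ cells as antibody wanes. Both groups might therefore face injury with much the same mixture, and equal repair would follow whichever subset did the work. I can't say that will happen, but nothing in the design excludes it.

Even lasting depletion would show only that the remaining cells suffice. The other subsets might repair just as well, and some apparent double negatives might simply have their coreceptors masked or internalised.

So I'm fairly confident that this result alone would support a benefit from the graft without singling out any subset. Nor would it justify paying for three separate populations. I would add a few mice to each grafted group and count lung MAIT subsets on the day of injury, using staining clones that the depleting antibodies don't block. Only if CD4+ and CD8+ cells were still essentially absent would narrowing to double negatives become defensible.

On the result you describe, take total tetramer-positive MAIT cells forward as one population, with all three subsets included.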